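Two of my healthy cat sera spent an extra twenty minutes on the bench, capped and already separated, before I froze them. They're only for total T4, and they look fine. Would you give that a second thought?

No, I wouldn't. Total T4 is stable in separated serum for days at room temperature, so twenty minutes in capped tubes won't affect your results. Keep both samples in the set and run them with the rest.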